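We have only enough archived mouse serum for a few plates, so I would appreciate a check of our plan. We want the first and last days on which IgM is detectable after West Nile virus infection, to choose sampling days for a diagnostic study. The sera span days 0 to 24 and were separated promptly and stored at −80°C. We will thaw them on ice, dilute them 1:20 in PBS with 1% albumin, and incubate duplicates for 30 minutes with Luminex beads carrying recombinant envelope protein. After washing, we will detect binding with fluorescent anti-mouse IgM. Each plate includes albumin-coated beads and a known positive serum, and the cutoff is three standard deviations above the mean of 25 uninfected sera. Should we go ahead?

Prompt separation, storage at −80°C and thawing on ice should preserve IgM well, so degradation is unlikely to matter. Nonspecific binding is also reasonably covered by the albumin beads and the 25 uninfected sera. Those controls, however, mainly guard against false positives, whereas the first and last detectable days depend on recognising weak true positives.

The same careful handling preserves complement, and the plan contains no step to inactivate it. IgM bound to an antigen-coated surface recruits C1q efficiently, and subsequent deposition of C4 and C3 fragments can obstruct the detecting antibody. Covalently attached fragments survive washing. Dilution in PBS reduces the calcium and magnesium needed for activation, but 1:20 still leaves five percent serum and there is no chelator, so interference remains plausible. Albumin beads and uninfected sera would not reveal it because they form no specific immune complexes, while a strong positive could stay above the cutoff despite losing much of its signal. Weak samples could fall below it, making IgM seem to appear later and disappear earlier.

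IgG competition could compound the loss at the late end. Envelope-specific IgG rises from about the end of the first week and can occupy sites on the beads just as IgM declines. This cannot explain a delayed onset, but it could shorten the apparent window further. Duplicates would reproduce both biases faithfully, and either could shift the sampling days chosen.

The full set should wait for a small comparison on part of one plate. Suppression is a substantial risk, although its size is uncertain and results on complement interference differ between laboratories. Test a few early, peak and late sera with and without heating at 56°C for 30 minutes, and test the heated late sera with and without IgG depletion. Then apply whichever treatment recovers specific signal to the whole series and its controls, calculating the cutoff from identically treated uninfected sera. Even then, a positive result on day 24 would mean that the last detectable day lies at or beyond the archive's end.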